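A weak signal between a regulatory protein and ribosomes might be read as showing that they seldom meet. But if the cells first received a long, strong dose of a ribosome-stalling drug, the intended preservative may have separated them, probably by provoking an arrest of translation initiation.

Similarly, poor expression in primary blood vessel cells might be blamed on too little plasmid. Adding more helps inconsistently, probably because the cells sense foreign DNA and suppress it. Both procedures act on something alive, which responds in a way that defeats their purpose.

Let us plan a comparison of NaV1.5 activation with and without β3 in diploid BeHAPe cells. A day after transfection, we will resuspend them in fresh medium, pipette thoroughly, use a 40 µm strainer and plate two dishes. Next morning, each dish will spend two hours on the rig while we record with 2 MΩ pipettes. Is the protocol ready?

Our pipetting and medium change occupy the position of the drug and the DNA. They are supposed to make measurement possible, but the cells can react to them. In BeHAPe, that reaction happens to be blebbing, which can prevent gigaohm seals, and a long stay in the bath adds to the deterioration. We could lose both groups, since beta subunits don't cure it.

We have no established pathway to inhibit, so we must reduce the provocation. The following changes rest on qualitative observations and give partial relief. More than a week ahead, grow cells to confluence, culture them another week, and filter the medium at 0.22 µm. The day before recording, lift with Versene, then wash, resuspend and plate in this conditioned medium. Swap the strainer, which passes clusters, for a 10 µm mesh, so that little pipetting is needed. Finally, plate several more dishes and give each only about 30 minutes in bath solution.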